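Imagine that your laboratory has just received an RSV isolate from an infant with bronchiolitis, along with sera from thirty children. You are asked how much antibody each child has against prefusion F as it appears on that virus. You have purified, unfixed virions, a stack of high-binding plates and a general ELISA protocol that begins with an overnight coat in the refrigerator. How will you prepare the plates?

Hold and coat those virions at a controlled 20 °C, and be quick about it. Start with one to two hours in a neutral isotonic buffer such as PBS, then block and use the plate at once. It should not go into the refrigerator after blocking, and you cannot assume ice is safe either.

Why abandon such a familiar habit? Many clinical isolates are less stable at 4 °C than at 20 °C. In a very sensitive one, a day of cold can abolish detectable infectivity and remove much of the prefusion signal. Rewarming will not bring infectivity back. Yet total F, attachment and uptake all look normal, so you would probably just conclude that the children have little prefusion antibody.

Next, find out how your isolate behaves. Compare the two temperatures at baseline, 12 hours, 24 hours and whatever duration you intend to use, counting any chilled purification as exposure. Loss can begin late, so a short test cannot vouch for a long hold.

For every condition, probe at least three wells with AM22, which is prefusion-specific, and three with palivizumab, which sees both forms. Subtract background and call the signals P and T. Calculate P/(P + T), then divide by the baseline index. That tells you relative retention, rather than the true fraction of prefusion molecules.

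Choose the condition that retains most while giving enough total signal, and carry both antibodies on every plate. Refrigeration is fine if your pilot supports it. Otherwise, an unavoidable overnight coat should be sealed and kept at 20 °C as briefly as practical, since prefusion F declines there too. If neither overnight condition stays near baseline, coat on the day. If you need infectivity, titrate it separately, because noninfectious virus can still bind AM22.

Finally, the conformational evidence is narrow and concerns suspended virus. The buffer and coating times are untested suggestions, so let your pilot decide.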